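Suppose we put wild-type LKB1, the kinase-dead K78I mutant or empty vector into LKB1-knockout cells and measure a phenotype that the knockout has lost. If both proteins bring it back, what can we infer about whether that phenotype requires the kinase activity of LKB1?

A rescuing protein supplies its binding surfaces plus whatever catalysis it retains. Rescue therefore excludes catalysis only when the retained activity is zero. K78I reportedly keeps about 10% of wild-type activity, so its rescue could come from either contribution. Separating them takes an inactive allele, D194A, which leaves transcription closer to the knockout, while K78I leaves it closer to wild type.

Add D194A, match protein levels across the LKB1 lines, and score each phenotype separately. If only wild type and K78I rescue, residual activity probably suffices. Infer kinase independence when D194A rescues too.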